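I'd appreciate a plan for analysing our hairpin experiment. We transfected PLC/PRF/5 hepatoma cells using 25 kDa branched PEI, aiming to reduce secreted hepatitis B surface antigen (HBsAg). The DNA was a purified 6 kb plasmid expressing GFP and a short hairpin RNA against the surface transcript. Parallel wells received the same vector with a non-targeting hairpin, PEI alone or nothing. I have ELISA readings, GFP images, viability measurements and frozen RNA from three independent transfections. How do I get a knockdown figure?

The ordinary comparison with your control vector will do. PEI complicates HBsAg measurements when the branched polymer is complexed with short DNA, roughly 20-40 nucleotides, because those complexes can lower secretion without any targeting. You delivered a 6 kb plasmid, and PEI with plasmid does not show that effect. The short hairpin is made only after the plasmid is inside the cell, so you need no additional oligonucleotide control or change of carrier.

1. Subtract the ELISA blank and convert readings to concentrations with the standard curve. Dilute and rerun any samples above its range, and account for the dilution.

2. Compare viability and the proportion of GFP-positive cells between the two plasmids. They should be similar, since unequal cell loss or delivery would distort the comparison. The PEI-only and untreated wells will show whether the procedure itself stressed the cultures.

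3. Average the technical replicates within each transfection. Calculate knockdown as 1 − T/C, where T is HBsAg with the targeting plasmid and C is HBsAg with the non-targeting plasmid from the same day. If T were a quarter of C, for example, you would report 75%.

4. Summarize the three independent estimates, showing each point with the mean and its uncertainty. Base any statistical test on the three log ratios, because wells from one transfection are not independent experiments.

5. Measure the surface transcript by RT-qPCR against stable reference genes. Treat the RNA with DNase and include reactions without reverse transcriptase, as these cells contain integrated viral DNA. A working hairpin should lower the transcript along with the antigen.

Report the GFP-positive fraction and collection time beside the result. Untransfected cells keep secreting, so the figure describes the whole culture and may understate silencing in cells that received plasmid. If delivery and viability are comparable and RNA falls too, you can read the reduction as hairpin-mediated knockdown.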